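A rule learned from one class of cases tends to exaggerate how much another class resembles it. HIV antibodies delivered to macaques by gene therapy often provoke rejection, so other antibodies are expected to fail too. Yet a mouse and macaque hybrid can work for months. The expectation possibly reflects the unusually heavy mutation of HIV antibodies, which others need not share.

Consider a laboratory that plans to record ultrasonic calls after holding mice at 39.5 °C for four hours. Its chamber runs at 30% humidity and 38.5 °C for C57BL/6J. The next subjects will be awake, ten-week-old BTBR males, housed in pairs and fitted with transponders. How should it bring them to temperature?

The available figure describes a single class, and carries that class's peculiarities with it. Like the HIV antibodies, C57BL/6J may be a poor guide. If BTBR bodies settle more than 1 °C above the air, they will overshoot, and altered calling will be wrongly credited to ordinary fever temperatures.

Whether they do must be measured, since strains can need settings 5 °C apart. C58/J rest cooler than C57BL/6J, yet hold 39.5 °C at 33.5 °C and surpass 40 °C at 38.5 °C. Begin two or three BTBR mice near 33.5 °C, reading every five minutes. After each plateau below target, add 0.5–1 °C. Back off near 40 °C, and remove and cool any mouse at 40.5 °C or in distress.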